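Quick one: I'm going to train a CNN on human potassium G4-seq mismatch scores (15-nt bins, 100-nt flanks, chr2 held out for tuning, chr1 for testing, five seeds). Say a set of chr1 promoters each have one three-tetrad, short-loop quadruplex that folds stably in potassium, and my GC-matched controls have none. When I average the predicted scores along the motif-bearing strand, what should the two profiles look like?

G4-seq scores rise where a folded quadruplex stalls the polymerase and spoils the subsequent base calls. Stable three-tetrad, short-loop motifs are a classic source of that signal in potassium, and the training chromosomes contain plenty of them. Four closely spaced G-runs are also an easy pattern for a CNN, and they fit comfortably inside your 215-nt input.

Could the networks be learning mostly sequencing quirks? To change these profiles, the quirks would have to displace the motif as a predictor. But the score compares reads of the same template under non-stabilising and stabilising conditions, so it is built around potassium-dependent stalling, and any general error from GC richness is shared by your controls. Your motifs do fold, so a network that reproduces the assay should score them highly.

Align the promoters on the motif, and you should see a clear peak at or near it, falling back to background within roughly one or two hundred nucleotides on each side. It will be wider than the motif and may be somewhat lopsided, because mismatches continue beyond the stall. If you align on the transcription start site, varying motif positions will spread it into a lower, broader hump. The controls should stay low and fairly flat, perhaps a little above the genomic average. Expect all five seeds to show that same contrast, with modest differences in peak height.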